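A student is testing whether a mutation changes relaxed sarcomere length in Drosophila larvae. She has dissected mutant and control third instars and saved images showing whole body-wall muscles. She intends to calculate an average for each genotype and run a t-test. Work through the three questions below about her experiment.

A quick comparison could blame the gene for short sarcomeres when the mutants are merely small.

**1. Why is sharing an instar insufficient?**

Third instars vary in size, and sarcomeres lengthen with growth. The bias roughly equals the slope of sarcomere length on fibre length, times the groups' difference in mean fibre length. Labs disagree about this relationship, so she should plot it within each genotype.

**2. What should she compare instead?**

She should measure one muscle, such as VL3, in consistently pinned preparations. Before testing, she fixes a fibre-length window that both groups occupy, perhaps 400–500 µm. She then averages qualifying fibres per larva, checks that fibre lengths balance, and compares genotypes, stating her exclusions. Poor overlap calls for new larvae. If the mutation itself shortens fibres, she reports matched and unmatched results and compares body mass.

**3. Would a surviving difference prove direct control of length?**

No. Tubby shortens sarcomeres, which makes TM6B siblings unsuitable controls. Reduced contraction can lengthen sarcomeres, so she must also measure crawling.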